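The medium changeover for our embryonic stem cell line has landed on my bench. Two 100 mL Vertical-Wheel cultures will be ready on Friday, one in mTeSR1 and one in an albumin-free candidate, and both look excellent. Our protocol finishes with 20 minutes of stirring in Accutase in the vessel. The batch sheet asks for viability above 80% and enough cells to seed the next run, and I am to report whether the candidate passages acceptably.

Normally I would check viability and reseed, but burst cells never get counted, so losing half the harvest could still pass. Before settling each culture, I will take 3 mL, well mixed, and digest its pellet in 1 mL Accutase for 20 minutes at 37°C without stirring. One third of that concentration, times the remaining culture volume, is my expected total. I will judge each harvest against its own total. With enzyme time matched, a large shortfall in the candidate alone suggests shear sensitivity, which I would still need to test with gentler harvesting.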